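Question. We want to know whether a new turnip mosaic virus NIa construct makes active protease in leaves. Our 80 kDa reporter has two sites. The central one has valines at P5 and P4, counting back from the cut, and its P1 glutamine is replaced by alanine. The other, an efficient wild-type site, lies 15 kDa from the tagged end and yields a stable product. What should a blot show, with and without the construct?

Model answer. The central site has been disabled by one substitution, and such changes often leave some activity. Indeed, this site may still be cut, probably one residue upstream, where the P5 valine becomes P4 and the new alanine supplies the small residue preferred after the cut. An experiment requiring resistance would call for a scan of shifted registers and alanines at both P2 and P1.

Leftover cleavage misleads only when the conclusion assumes there is none, however. Here the intact site lies between the mutated one and the tag, so it releases the same tagged piece either way. Any central cutting would itself require active protease.

Use the reporter unchanged. Expect a 15 kDa band if the construct works, and none in leaves without it.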